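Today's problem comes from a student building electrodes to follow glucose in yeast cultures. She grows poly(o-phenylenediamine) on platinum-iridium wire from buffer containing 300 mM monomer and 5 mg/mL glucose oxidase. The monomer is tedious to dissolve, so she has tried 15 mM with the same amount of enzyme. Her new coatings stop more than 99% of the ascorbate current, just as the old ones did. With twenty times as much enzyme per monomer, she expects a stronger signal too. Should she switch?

A film can seal beautifully while holding almost no active enzyme. This polymer insulates the wire as it grows, so even a few millimolar makes a good barrier. Enzyme capture can depend strongly on the monomer concentration itself, and her improved ratio promises nothing. She could lose well over nine tenths of her sensitivity without seeing any change in blocking. Perhaps concentrated monomer traps more protein as polymer precipitates, but that is unproven.

So what should she do? She should stay at 300 mM and dilute only in steps, making several undiluted controls each time. If she wants savings, she should try 1 mg/mL enzyme first, which may cost no sensitivity.

For each electrode, she calibrates toward saturation and fits J = Jmax/(1 + KM/[glucose]). Sensitivity is roughly Jmax/KM, and a low Jmax suggests little active enzyme. She then keeps the recipe with the lowest ascorbate current relative to glucose current, at 1 mM each.

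Remember that the evidence is limited and results differ between laboratories. Those controls are how you find out what happens on your own bench.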